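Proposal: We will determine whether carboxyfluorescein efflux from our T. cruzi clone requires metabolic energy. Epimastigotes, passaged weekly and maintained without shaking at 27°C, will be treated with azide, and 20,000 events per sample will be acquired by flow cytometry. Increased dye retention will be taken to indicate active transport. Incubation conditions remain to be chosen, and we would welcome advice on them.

Review: The inference rests on seeing a loss of function, yet the only guide to conditions is how the organism is maintained. A loss is conspicuous only when the intact function does plenty of work during the measurement, and maintenance conditions were never selected to ensure that.

If the authors default to 27°C, azide is likely to push very few cells past their controls. They might then describe an energy-dependent process as passive leakage.

I recommend detecting efflux at 37°C, even though the cells are grown ten degrees cooler, and running 27°C in parallel for physiological relevance. Azide's effect is several times clearer in the warm, probably because unpoisoned cells expel more dye. The paired design will test whether this holds for their clone.

They should pretreat with 40 mM azide for 60 minutes in glucose-free PBS, keeping treated cells and controls in PBS throughout. Loading with 5 µM carboxyfluorescein diacetate and efflux should each last 30 minutes at the assigned temperature. Each arm needs its own control gate and post-loading aliquots, and every 37°C treatment needs a viability check.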